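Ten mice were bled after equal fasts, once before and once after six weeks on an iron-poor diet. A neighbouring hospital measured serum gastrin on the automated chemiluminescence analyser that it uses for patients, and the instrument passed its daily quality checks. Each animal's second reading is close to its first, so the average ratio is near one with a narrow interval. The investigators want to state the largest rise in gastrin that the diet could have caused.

Quoting the interval's upper limit could exclude a rise that really happened. To see why, model a reading as y = b + rg, where g is true gastrin, r is the response to mouse hormone and b is serum background. A true fold change F appears as

R = (b + rFg)/(b + rg) = 1 + w(F − 1), where w = rg/(b + rg).

If w were 0.1, a doubling would read as 1.1. Pairing does not correct this. Human spikes do not measure r, and b may dilute linearly.

Learning whether w is adequate therefore requires samples with roughly known F. Alongside spikes, run sera from several mice with established hypergastrinaemia and matched normal mice, handled identically. Dilute high serum into the normal range to check sensitivity there. For these independent groups, calculate R = exp(mean ln high − mean ln normal), with a log-scale Welch interval.

If R approaches the expected F, interpret the paired ratios. If it collapses towards one, remeasure unthawed aliquots by mouse-validated radioimmunoassay. Evidence of such failure is sparse and concerns ELISA, so let these controls judge the analyser.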